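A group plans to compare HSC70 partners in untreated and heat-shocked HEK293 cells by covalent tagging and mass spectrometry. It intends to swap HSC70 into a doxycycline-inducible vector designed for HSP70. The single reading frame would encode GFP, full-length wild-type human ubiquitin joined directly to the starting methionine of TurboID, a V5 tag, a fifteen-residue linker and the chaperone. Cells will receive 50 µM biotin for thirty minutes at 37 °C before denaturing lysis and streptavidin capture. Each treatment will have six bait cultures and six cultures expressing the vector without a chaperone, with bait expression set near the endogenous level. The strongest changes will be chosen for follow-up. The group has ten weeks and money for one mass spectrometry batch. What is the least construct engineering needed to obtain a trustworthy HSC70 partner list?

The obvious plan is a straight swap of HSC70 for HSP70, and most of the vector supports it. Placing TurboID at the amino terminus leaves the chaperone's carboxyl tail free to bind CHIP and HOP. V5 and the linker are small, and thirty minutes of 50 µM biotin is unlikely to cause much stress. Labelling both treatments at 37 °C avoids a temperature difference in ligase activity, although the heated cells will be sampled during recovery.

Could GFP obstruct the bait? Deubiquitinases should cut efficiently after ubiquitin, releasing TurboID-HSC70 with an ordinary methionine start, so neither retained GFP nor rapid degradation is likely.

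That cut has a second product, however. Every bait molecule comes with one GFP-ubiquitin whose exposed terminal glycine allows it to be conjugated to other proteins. Does the measurement depend on where that ubiquitin goes? Partners are marked with biotin by TurboID and captured through that biotin, so ubiquitin plays no part in tagging or recovery. Any chains built on the released GFP-ubiquitin are no longer fused to the bait. It simply joins a large, regulated cellular pool, and does so in bait and control cultures under both treatments. Nothing stated suggests an effect that would justify rebuilding two vectors.

Ubiquitin would matter if it stayed attached, since it might then direct the chaperone to the proteasome. Here it retains its terminal diglycine and is followed by methionine rather than proline, so processing should be efficient. That junction is also a whole TurboID away from the chaperone, and the swap leaves it untouched.

The group should therefore replace HSP70 with full-length HSC70, ending at its native stop codon, and change nothing else. While setting the doxycycline dose, it should confirm a V5 band of the cleaved size and check labelling on a streptavidin blot under both treatments. Correct processing is very likely, and a trustworthy list of HSC70 neighbours within ten weeks is reasonably likely.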